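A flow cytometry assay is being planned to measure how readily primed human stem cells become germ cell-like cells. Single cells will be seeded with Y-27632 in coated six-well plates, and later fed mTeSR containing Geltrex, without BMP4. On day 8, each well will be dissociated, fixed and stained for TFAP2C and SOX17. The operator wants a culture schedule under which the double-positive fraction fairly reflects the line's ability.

The fraction equals double-positive cells divided by all cells analysed. Its numerator depends on amnion-like cells inducing their neighbours in mixed colonies. Such colonies follow an early overlay, whereas a 24-hour delay yields epiblast-like or amniotic cysts, leaving the numerator near zero even for a capable line.

Therefore, apply 4% Geltrex 2 hours after seeding and refresh it daily. Because ROCK inhibition continues until hour 24, it follows that the first overlay, and only the first, contains 10 µM Y-27632. The timing evidence is coarse, so check 2, 12 and 24 hours using day 3 marker counts.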